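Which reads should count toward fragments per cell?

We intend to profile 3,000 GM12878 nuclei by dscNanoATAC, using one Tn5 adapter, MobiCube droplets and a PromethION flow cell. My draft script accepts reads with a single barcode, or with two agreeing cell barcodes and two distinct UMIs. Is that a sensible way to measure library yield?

Delete the requirement for distinct UMIs, or expect to lose about half of your usable reads. Although two random tags seem unlikely to agree, roughly four in five dual-barcode reads in these libraries have identical UMIs. Accept them whenever the insert aligns once, which excludes inserts followed by their own reverse complement. Continue accepting the two classes you already allow, with the same whitelist and alignment filters for all three. Then count each combination of cell barcode and mapping coordinates once, for example using umi_tools dedup with --per-cell and --ignore-umi.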